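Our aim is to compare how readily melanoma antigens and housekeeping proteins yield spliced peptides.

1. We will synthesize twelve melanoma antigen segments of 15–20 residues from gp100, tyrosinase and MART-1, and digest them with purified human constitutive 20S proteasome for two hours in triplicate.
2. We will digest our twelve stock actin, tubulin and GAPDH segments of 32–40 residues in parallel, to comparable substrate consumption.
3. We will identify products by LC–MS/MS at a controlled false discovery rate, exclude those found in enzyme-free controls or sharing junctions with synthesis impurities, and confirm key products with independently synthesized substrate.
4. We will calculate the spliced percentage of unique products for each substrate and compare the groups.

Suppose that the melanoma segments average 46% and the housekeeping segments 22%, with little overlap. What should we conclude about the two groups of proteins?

Every melanoma segment is 15–20 residues long and every housekeeping segment is 32–40, so protein group and substrate length are completely confounded. I accept that the difference would be reproducible. The enzyme-free controls, impurity exclusions and resynthesis make synthesis artifacts unlikely, and comparable consumption argues against one group simply being digested further.

My first thought is that length works against the result and so strengthens it. A longer substrate offers many more pairs of fragments to join, and possible spliced products multiply much faster than ordinary cleavage products. On that reasoning, the housekeeping segments had the advantage and still lost.

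But the percentage counts products that are formed and detected, and I cannot assume that it keeps climbing with length. Splicing requires a fragment to reach the acyl-enzyme intermediate before water does, and doubling the substrate need not make that more frequent. It may spread a similar amount of ligation over many more sequences, pushing each below detection, while the abundant cleavage products remain visible and grow in number. A more crowded digest and a larger search space can also cost weak spliced identifications at the same false discovery rate. The observed percentage could therefore flatten or fall as substrates get longer. I do not know which tendency wins here, so I cannot treat the mismatch as conservative.

Statistical adjustment would not rescue the comparison, because the length ranges never overlap. Nor does the clean separation between groups help, since a consistent length effect would produce that too.

I would conclude only that these short melanoma segments gave a higher spliced share of identified products than these long housekeeping segments, and I am confident the design cannot attribute that to the proteins. I would replace the stock peptides with twelve housekeeping segments of 15–20 residues, digested at the same molar concentration. Choose both sets by the same rule, without favoring known splicing sites, and base the comparison on those.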